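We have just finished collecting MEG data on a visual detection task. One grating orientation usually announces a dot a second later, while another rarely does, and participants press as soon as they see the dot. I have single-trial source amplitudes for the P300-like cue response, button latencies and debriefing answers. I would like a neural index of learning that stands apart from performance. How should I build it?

Most people would subtract the average weak-cue response from the average strong-cue response. However, informed participants prepare on only some trials, and the enhancement appears to accompany those fast responses. Your index could approach zero in someone who knows the rule but rarely acts on it. Steps 3 and 4 test this and matter most.

1. Attach a latency to every cue followed by a correctly detected dot. Keep early and late phases apart, and separate people who can state the rule from those who cannot.

2. Extract mean posterior amplitude at about 300–600 ms, keeping source polarity consistent. Measure slow central preparatory activity at about 600–900 ms too. Both windows must close before the dot appears.

3. For each weak-cue trial, find unused strong-cue trials from that person within 5 ms in latency, and take the nearest in time. Calculate mean(strong − weak amplitude). Repeat at 10 and 15 ms.

4. Split each person's strong-cue trials into latency thirds, pair the fastest with the slowest, and calculate mean(fast − slow amplitude).

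5. Set both against the unmatched difference, with confidence intervals from resampling participants. Explore other times and locations with cluster-based permutation tests.

If matching abolishes the effect and the speed contrast reproduces it, report proactive cue use and take knowledge from debriefing. If it survives all three tolerances, you have support for cue sensitivity beyond speed.

Confirm that the latency distributions overlap, and inspect leftover imbalance and who supplies pairs, since matching favours people who ignore cues. Rerun without any pairs formed across participants. A speed effect in unaware people would suggest general alertness.

Weak-cue targets are scarce, so individual scores may be noisy and a small knowledge signal could escape you. Sorting by latency cannot prove causation. The EEG evidence is limited and differs across laboratories, so treat these comparisons as a check of whether it holds in your MEG data.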